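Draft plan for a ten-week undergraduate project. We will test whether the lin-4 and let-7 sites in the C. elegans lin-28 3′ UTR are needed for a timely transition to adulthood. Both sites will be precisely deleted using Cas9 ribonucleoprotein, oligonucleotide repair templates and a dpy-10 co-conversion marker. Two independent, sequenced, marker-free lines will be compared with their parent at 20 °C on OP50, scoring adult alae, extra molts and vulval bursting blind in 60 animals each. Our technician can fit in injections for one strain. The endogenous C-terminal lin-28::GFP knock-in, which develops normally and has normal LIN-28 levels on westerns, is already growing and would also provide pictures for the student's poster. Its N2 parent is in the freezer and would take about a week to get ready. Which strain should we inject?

The knock-in saves one week of ten and would show whether LIN-28 persists after the sites are deleted. The choice turns on whether it would also give the same developmental answer as an untagged gene.

The dpy-10 marker alters the cuticle and could confuse alae scoring, but it is unlinked to lin-28 and the scored lines will be marker-free. Two independent lines address stray mutations. Starvation and passage through dauer can suppress heterochronic defects, but ordinary fed growth on OP50 at 20 °C avoids that. None of these favors either strain.

The GFP is less easily dismissed. Besides reporting expression, it adds a domain about as large as LIN-28 itself and inserts sequence immediately upstream of the UTR under study. It could alter the protein's activity or turnover, or the regulation of its message. Normal development and normal westerns argue against a gross defect, but both were established with microRNA repression intact. They show that the fusion does enough early in development, when it is abundant, and is then adequately shut off. The experiment asks whether protein made later, after repression is weakened, is active enough to delay adulthood. A modestly impaired fusion could pass the first test and fall short in the second, and a western measures amount without measuring activity.

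Comparison with the tagged parent would not expose this, because the parent looks normal either way. Both edited lines would share the problem too. A strong phenotype would still be informative, but a weak or absent one could mean either that the sites are largely dispensable or that the tag masks their loss. With injections available for only one strain, there would be no way to resolve that within the project.

Such masking is a risk and has not been shown for this allele. Avoiding it costs about a week, which can overlap with ordering reagents and learning to score alae. Assuming a typical three to four weeks to obtain verified lines, about five weeks remain, and DIC images of alae and vulvae can supply the poster.

Thaw and inject N2. Confidence is fairly high that this is the better use of the single injection slot.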